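A Bordetella bronchiseptica mutant with just one respiratory oxidase fails to grow when moved from blood agar into defined broth, and a hasty reader would call the enzyme inadequate. Yet after a passage on a solid version of that broth, the bacterium grows almost normally. Nobody knows why.

Mouse melanoma cells can mislead too. Once crowded in culture, B16F10 cells blacken and make smaller or fewer tumours despite high viability, probably because they have matured. In each case, the test partly reports where the cells have been.

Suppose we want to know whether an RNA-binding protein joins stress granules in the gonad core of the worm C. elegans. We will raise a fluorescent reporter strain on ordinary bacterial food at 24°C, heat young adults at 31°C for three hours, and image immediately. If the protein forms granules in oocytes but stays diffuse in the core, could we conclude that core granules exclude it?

That conclusion rests on an absence in animals with days of life behind them. Growth conditions leave physiological states that persist into a test, and the worms' incubator, like the blood agar or crowded dish, may decide the outcome. The protein could be declared excluded from structures that never formed.

Rearing at 24°C does in fact nearly abolish large heat-induced core granules, possibly through acclimation, while sparing oocyte granules and heat-shock reporter induction. Although germline reporters are customarily grown warm to keep them expressed, raise these worms at 20°C from hatching. One intermediate step rescues the bacterium, but brief cooling cannot be assumed to rescue a worm. If the transgene falls silent, tag the native gene. Before claiming exclusion, stain for the granule marker CGH-1 to confirm that the heated cores contain large granules.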